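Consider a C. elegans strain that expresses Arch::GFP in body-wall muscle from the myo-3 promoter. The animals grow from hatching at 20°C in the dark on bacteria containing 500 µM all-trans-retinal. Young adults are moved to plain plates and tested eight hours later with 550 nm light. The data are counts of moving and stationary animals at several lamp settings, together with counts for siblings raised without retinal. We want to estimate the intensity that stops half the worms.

A worm stops when enough light reaches enough retinal-bound Arch. The counts therefore depend on both intensity and loading, and we must establish that loading occurred before attributing them to intensity.

Loading requires protein and free retinal to be present together. Suppose feeding ends at time zero. Free retinal then appears to remain adequate for no more than about 6 hours. If Arch is induced by heat shock at that same moment, it needs about 12 hours to become fully effective, and most of it misses the supply. That schedule yields fluorescent worms with essentially no paralysis.

Here, however, the promoter is myo-3, which is active throughout growth. Arch and retinal have coexisted for days, far longer than the roughly 3 hours needed for loading. Bound retinal can support activity for a day or more, so eight hours on plain plates gives no reason to change the schedule. The ordinary analysis applies.

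1. Convert each lamp setting to intensity using I = P/A, where P is the power at the plate and A is the illuminated area. For a circular spot of radius r, A = πr².
2. At each intensity, calculate the stopped fraction f = k/n, where k of n animals stop. Use the same pulse length and stopping criterion throughout.
3. Calculate that fraction for the siblings raised without retinal. It should stay near zero. If it rises, light or heating is affecting movement independently of loaded Arch.
4. Plot f against log I and fit a sigmoid to the counts by binomial regression.
5. Read off the intensity at which f = 0.5, and report its confidence interval. Make sure the tested intensities bracket it.

The result describes this strain eight hours after transfer. The persistence of loaded Arch is only roughly known and may vary between lines, which can be checked against siblings left on retinal. No reloading step is called for.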